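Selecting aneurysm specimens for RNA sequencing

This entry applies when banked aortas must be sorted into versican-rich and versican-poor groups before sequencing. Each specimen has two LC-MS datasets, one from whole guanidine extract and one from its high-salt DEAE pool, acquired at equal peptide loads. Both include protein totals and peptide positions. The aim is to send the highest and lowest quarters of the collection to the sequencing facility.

Most people would rank by the pool's versican total, but that can misclassify heavily cleaved specimens.

1. Rank on G1 peptides in whole extract. Cleaved G1 lacking glycosaminoglycans elutes early, and this loss outweighs the roughly threefold proteoglycan enrichment.
2. List pool G1 and G3 separately as chain-bearing material. G1 falls while G3 tends to rise, so totals can mask both.
3. Before shipping, calculate pool/extract for each domain and blot for versikine, which should favour the extract. Supporting evidence is limited, so confirm the pattern in your specimens.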